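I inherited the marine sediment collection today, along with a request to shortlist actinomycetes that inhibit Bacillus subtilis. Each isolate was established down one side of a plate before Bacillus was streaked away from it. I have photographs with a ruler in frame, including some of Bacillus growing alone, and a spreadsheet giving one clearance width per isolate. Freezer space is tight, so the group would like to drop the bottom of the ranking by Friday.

What does a zero in that spreadsheet tell me? It says only that Bacillus grew at the producer's edge. An indicator can manage that and still thin out or vanish farther along, so I could be throwing away active isolates. I know of this with Klebsiella against Streptomyces on ISP7. Whether it happens in our collection is something I must check.

I'll first make sure the Bacillus-only streaks are even from end to end, and use their variation to decide what counts as thinning. Then I'll follow every test streak to its tip, marking stretches as normal, impaired or empty. Each length is its end distance minus its start distance from the producer, and impaired and empty lengths get separate totals.

If the controls fade or the photographs are cropped, I'll repeat the plates with an evenly swabbed 0.5 McFarland suspension. Any isolate with better Bacillus growth nearby than farther out stays on my list for a fresh test, streaked in reverse. Real inhibition should stay at about the same distance, while depletion follows the stroke. Only full-length matches to the controls get labeled inactive on this medium.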